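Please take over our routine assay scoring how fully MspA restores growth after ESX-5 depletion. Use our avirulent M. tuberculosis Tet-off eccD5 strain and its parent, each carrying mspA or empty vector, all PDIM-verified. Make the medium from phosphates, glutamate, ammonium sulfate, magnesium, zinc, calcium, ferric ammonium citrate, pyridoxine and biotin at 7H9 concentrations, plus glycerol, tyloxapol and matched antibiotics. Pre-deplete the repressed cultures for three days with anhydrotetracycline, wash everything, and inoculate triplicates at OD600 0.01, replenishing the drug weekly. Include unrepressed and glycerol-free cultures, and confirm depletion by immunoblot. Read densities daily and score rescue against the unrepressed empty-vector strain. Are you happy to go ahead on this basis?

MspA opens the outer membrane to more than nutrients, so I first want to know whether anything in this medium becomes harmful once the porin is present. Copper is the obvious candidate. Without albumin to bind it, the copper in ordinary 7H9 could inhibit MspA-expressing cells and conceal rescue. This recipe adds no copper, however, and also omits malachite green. Zinc and iron remain, so what supports treating them as safe? Their concentrations suit cells with a normal envelope, whereas the strain being scored has both an added porin and artificially controlled ESX-5. Any inhibition peculiar to that combination would spare the empty-vector reference and read as incomplete rescue.

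Reasoning takes me no further, since a few micromolar zinc would ordinarily be harmless. It has been found experimentally that zinc at the 7H9 level can by itself cause a long lag in the MspA-expressing conditional strain, even without anhydrotetracycline. The iron is tolerated, and the parent carrying MspA grows normally, so that control gives no warning. The evidence is limited and the cause unsettled, but the recipe risks understating the very thing we are measuring.

The PDIM checks, immunoblot and glycerol-free cultures cover the main routes to false rescue, so I would change only the medium, leaving out zinc as well as copper and keeping the iron. In the first run I would also add 3.5 µM zinc back to a parallel set, compare strains within each medium, and look for a zinc-dependent lag in the unrepressed conditional mspA strain.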